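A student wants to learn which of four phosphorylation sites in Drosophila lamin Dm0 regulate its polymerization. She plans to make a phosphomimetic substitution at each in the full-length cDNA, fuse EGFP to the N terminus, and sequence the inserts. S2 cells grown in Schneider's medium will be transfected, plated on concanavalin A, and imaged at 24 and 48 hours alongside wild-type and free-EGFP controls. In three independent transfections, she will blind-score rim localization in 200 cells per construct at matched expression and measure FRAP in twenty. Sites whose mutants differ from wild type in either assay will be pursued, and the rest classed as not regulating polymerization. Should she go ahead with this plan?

The question is whether a lamin that polymerizes poorly would look different from wild type in these cells. Several possible artefacts are already well handled. EGFP could affect assembly, but the wild-type control shares the tag, and its N-terminal position preserves C-terminal processing. Overexpression can distort nuclei, but expression is matched. Concanavalin A spreads the cells and is unlikely to affect the mutants selectively.

The more serious risk is that rim localization does not require normal polymerization. Dm0 is a B-type lamin whose CaaX motif is farnesylated, helping to hold it at the inner nuclear membrane. S2 cells also contain an established lamina of endogenous Dm0, which can bind or incorporate a weakly assembling mutant. Both constructs share these supports, but that does not make them harmless: the wild type could sit at the rim because it polymerizes, while the mutant sits there because it is anchored. Free EGFP lacks both supports and cannot reveal this.

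FRAP offers some protection, since a membrane-bound but unassembled protein should recover faster. However, a mutant held in the endogenous network could remain nearly immobile, and lamin exchange is slow enough that moderate differences may escape an ordinary recording. The two assays could therefore miss the same defect. Positive results would still be useful leads, although they might reflect altered import or chromatin binding.

There is a substantial risk of discarding a real regulatory site, so the plan should go ahead with two changes. She should compare purified, unfarnesylated wild-type and mutant proteins in an assembly and sedimentation assay, including an assembly-defective variant to show that it detects a defect. She should also record unchanged mutants as having no detected effect, since an acidic residue may mimic phosphate poorly and sites may act together. The masking risk is fairly clear, although which sites it would affect is uncertain.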